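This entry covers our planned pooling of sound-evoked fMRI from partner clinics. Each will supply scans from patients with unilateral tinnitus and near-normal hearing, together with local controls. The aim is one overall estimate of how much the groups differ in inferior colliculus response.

1. Re-extract the responses, because a patient excess with individual outlines and per-condition voxels can become nonsignificant with a template and fixed voxels.
2. Test outlines first, as they likely count most. Apply a template and group-blind tracings under one voxel rule and model.
3. Keep the outline constant and compare per-condition with fixed voxels, to isolate selection.
4. Compare estimates and confidence intervals, since significance can flip with little real movement.
5. State the pooled difference firmly only if it holds under both outlines and both rules. Otherwise, publish all estimates as provisional.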